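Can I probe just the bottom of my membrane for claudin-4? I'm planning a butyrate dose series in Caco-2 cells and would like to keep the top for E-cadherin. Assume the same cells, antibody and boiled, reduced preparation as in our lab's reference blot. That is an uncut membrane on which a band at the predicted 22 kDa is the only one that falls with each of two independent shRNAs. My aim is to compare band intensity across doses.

Yes, cut it. Trimming is risky when an endogenous claudin's position has only been inferred from its sequence or a transfected control, since the real band can run much higher. Your reference blot already locates claudin-4 by knockdown, across the full lane, under the conditions you will use. Cut near the 50 kDa marker, probe the top for E-cadherin and the bottom for claudin-4, and keep the exposures unsaturated. Normalize the 22 kDa band to total protein or your usual loading control, and compare the doses.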